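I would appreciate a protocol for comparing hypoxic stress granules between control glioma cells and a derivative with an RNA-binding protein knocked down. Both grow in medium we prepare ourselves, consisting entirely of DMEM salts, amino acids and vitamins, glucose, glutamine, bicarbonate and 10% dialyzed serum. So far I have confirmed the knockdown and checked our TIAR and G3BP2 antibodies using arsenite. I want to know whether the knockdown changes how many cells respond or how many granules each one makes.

Granule counts after acute hypoxia depend on the medium as well as the cells, because sodium pyruvate can keep granules from forming. In media that supply it, such as Neurobasal, DMEM/F12 and many commercial DMEMs, both of your lines could look negative and a real difference could be hidden. The remedy there is to change to pyruvate-free medium about an hour beforehand. Your recipe has no pyruvate, however, so run the ordinary comparison in the medium you already use.

1. Seed both lines on coverslips at similar densities, with hypoxic and normoxic sets for each. Prepare three independent replicates, and put both lines in the same chamber on every run.
2. Immediately before gassing, draw off half the medium so there is less dissolved oxygen to lose. Do this to the normoxic set too.
3. Run nitrogen containing 5% CO2 through the chamber for ten minutes to bring oxygen under 1%. The CO2 maintains the pH of your bicarbonate buffer.
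4. Begin with a total exposure of two hours, repeating the flush at the midpoint. If you also try other durations, settle on the shortest that gives a clear response in the control line while its normoxic coverslips stay negative.
5. Have fixative beside the chamber and apply it on opening. A delay of 15–30 minutes in air can erase the granules, and fixing one line later could create a false difference.
6. Stain both markers and count cytoplasmic foci where they coincide. Cover roughly ten fields and no fewer than 100 cells for each condition in each replicate.
7. Report the percentage of positive cells and the granules per positive cell separately, comparing the lines across replicates.

The first measure tells you whether the knockdown changes how many cells respond, and the second tells you whether responding cells make more or fewer granules.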